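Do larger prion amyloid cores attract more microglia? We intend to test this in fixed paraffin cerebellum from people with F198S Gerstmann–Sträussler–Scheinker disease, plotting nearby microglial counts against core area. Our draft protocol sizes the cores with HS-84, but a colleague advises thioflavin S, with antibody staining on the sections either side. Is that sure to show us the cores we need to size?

Yes, thioflavin S lights these cores. The rest of the advice follows from how a plaque becomes an image.

A plaque has a prion protein (PrP) amyloid core surrounded by diffuse PrP and often amyloid-β (Aβ). In this tissue, HS-84 lights a rim and leaves the core dark, so your draft would plot microglia against rim area. Thioflavin S binds Aβ as well as the core, giving:

Thioflavin S area = core area + any labelled rim area.

To recover the first term, you must identify the core and exclude the rim. Find candidates with thioflavin S in 8 µm sections. Treat one neighbour with 88% formic acid for 15 minutes at room temperature and confirm them with the mid-region PrP antibody 3F4 at 1:500. Stain the other for Aβ with NAB228 at 1:200, and let that pattern guide where you trim each outline.

PrP-immunostained area cannot replace this measurement, because diffuse deposits make it roughly twentyfold larger. Record rims separately, and plot microglial counts against the trimmed, confirmed cores.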